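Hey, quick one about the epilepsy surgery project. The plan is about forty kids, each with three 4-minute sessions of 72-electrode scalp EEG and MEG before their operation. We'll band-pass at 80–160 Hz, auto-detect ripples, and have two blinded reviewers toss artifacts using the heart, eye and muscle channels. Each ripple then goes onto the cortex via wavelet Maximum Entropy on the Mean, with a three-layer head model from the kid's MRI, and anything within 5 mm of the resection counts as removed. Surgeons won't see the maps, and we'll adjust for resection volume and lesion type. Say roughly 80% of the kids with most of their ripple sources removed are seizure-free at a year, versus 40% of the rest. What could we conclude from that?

If this result later proved misleading despite clean reviews and blinded surgeons, I would look first at what determines whether most of a child's ripples get removed. A compact focus is easy to cover and tends to do well, while widespread epilepsy is hard to cover and tends to do badly. Adjusting for volume and lesion type handles part of that, but the surgeons already target spikes and MRI abnormalities, which often coincide with ripples. I think it quite likely that ripples partly repeat existing information. That would limit their added value, although the association would still be real.

Next I would look at sampling. Ripples are sparse in noninvasive recordings, and twelve minutes may give some children only a handful, or none. Reviewers can confirm that an event looks real, but cannot tell whether three events represent the whole focus. I would report counts, keep children without ripples as a separate group, and check that the result survives a minimum count. Sparse sampling should mostly shuffle children between groups, which would weaken a difference rather than create one this large.

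The same goes for localization. Errors of roughly a centimetre or more exceed the 5 mm margin, so individual sources will be mislabelled. Larger resections catch more sources by chance, but volume is already adjusted for. To manufacture the gap, the remaining error would have to track outcome strongly, and I see little reason to expect that. Repeating the analysis at 10 and 15 mm would check it.

I would conclude that removing most of the noninvasively mapped ripple sources is associated with better one-year seizure freedom, supporting them as a marker of epileptogenic tissue in children with detectable ripples. With about twenty per group, the 40-point difference is roughly compatible with anything from 10 to 65 points. It would justify prospective validation, but would not yet show that ripples outperform spikes or that extending a resection to include them improves outcomes.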